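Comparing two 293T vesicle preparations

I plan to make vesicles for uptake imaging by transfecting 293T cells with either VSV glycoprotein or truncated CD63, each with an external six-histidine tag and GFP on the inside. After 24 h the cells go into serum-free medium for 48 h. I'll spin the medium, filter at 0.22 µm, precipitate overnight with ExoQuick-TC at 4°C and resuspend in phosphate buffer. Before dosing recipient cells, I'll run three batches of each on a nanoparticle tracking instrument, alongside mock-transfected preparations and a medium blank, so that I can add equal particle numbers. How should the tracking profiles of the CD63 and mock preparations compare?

My first thought is whether packing a tagged protein into the membrane could change vesicle size. GFP is only about 4 nm long and sits inside, while the histidine tag adds perhaps a nanometre or two outside. Tracking infers diameter from diffusion, and I'd need a shift of roughly 15 to 20 nm to see it convincingly above batch variation in such a broad population. That would require the construct to alter budding substantially. Overexpressed CD63 could affect yield or cargo, but I see little reason for a truncated version to reset vesicle size, especially when many particles will carry little or none of it.

I also wonder what else the instrument will count. ExoQuick brings down protein aggregates, and leftover serum particles or transfection complexes could come along, making two preparations look alike for the wrong reason. They would have to make up much of the count to do that. Changing to serum-free medium removes most of those inputs, and two days of 293T secretion should comfortably exceed what remains. The medium blank, taken through the same precipitation, will reveal any reagent background. The filter will trim the large end of both distributions equally, so my comparison applies to the small vesicles that will actually be dosed.

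So I expect the CD63 and mock profiles to overlap closely, each with one main peak at roughly 80 to 150 nm and a tail towards 200 nm or a little beyond, with far fewer particles in the blank. Concentrations may differ modestly, which dosing by particle number will correct. I'd go ahead as planned, reading the overlap as evidence that the label leaves size essentially unchanged. Since scatter tracking counts labelled and unlabelled particles alike, I'd also measure GFP per particle before comparing uptake brightness between the CD63 and VSV glycoprotein preparations.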